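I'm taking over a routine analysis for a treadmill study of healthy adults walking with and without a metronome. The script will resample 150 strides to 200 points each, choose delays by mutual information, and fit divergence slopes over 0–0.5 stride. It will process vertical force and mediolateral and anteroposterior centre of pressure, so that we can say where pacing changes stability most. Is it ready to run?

The delays adapt to each signal, but the fitting interval is handed to all three unchanged. A step that works for one kind of input can fail another, and the failure then looks like a trait of the input. I remember that artificial lipid membranes seal well after a pretreatment containing silicone oil, while lipid-polymer blends can leak, possibly because of leftover oil. It is easy to blame the polymer.

My half stride is similarly comfortable for vertical force alone. For centre of pressure it samples just the start of the rise, so I could miss a later effect of pacing and report that only vertical stability changes.

It isn't ready, then. I should expect bends near 0.5–0.75 stride for vertical force and 1.5–2 strides mediolaterally. The anteroposterior bend comes later, with no established value, and I can't estimate it from the waveform's period. I'll lengthen the curves until all have levelled off, and fit each between its first crossings of 10% and 90% of the total rise. Then I'll overlay the fits and nudge the thresholds, to see whether the metronome comparison holds.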